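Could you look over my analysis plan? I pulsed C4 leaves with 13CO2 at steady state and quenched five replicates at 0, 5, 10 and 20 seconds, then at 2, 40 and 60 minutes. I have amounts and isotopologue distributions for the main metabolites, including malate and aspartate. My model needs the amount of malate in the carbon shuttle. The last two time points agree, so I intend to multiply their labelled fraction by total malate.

Keep that figure as an upper bound. Shuttle malate labels within seconds, but other malate probably labels over minutes, and your late samples would count both. For the model, use aspartate to time the fast pool, since it shares malate's precursor and is nearly all active.

First confirm that unlabelled aspartate (m0) declines in one phase, to below roughly 10–20% by two minutes. Then put aspartate m0 on the x axis and malate m0 on the y axis, both in percent, keeping every replicate separate. Fit y = a + bx using only the samples up to 20 seconds.

Your active percentage is 100 − a, which you should report with its confidence interval. With total malate T, the amount for your model is T × (100 − a)/100. It will be too low if active malate turns over more slowly than aspartate, and too high if much aspartate is inactive.

Findings vary among labs, and these pool sizes lack independent confirmation. Work out both estimates for your leaves, since they could differ twofold or hardly at all.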